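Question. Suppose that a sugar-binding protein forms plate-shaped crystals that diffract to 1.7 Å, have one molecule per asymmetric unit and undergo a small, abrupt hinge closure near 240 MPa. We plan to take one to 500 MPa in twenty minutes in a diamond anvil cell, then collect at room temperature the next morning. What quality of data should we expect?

Model answer. The sample crosses a transition quickly and gets time to equilibrate only afterwards. When tightly packed molecules are rushed through a change, some probably switch before others, destroying the regularity that diffraction requires. Later rest may not restore it.

A mixture of open and closed hinges could therefore give poor data or none, and be mistaken for unfolding. This is only a suspicion, drawn from Ras crystals, which lose diffraction on a continuous crossing but survive if first rested at lower pressure.

To find out, ramp a spare crystal while following resolution and cell volume. If it fails near 240 MPa, move the overnight wait to well below that point. Hold a fresh crystal for 12–16 hours at about 160 MPa, two-thirds being a first guess, then recheck the pressure and step up to 500 MPa.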